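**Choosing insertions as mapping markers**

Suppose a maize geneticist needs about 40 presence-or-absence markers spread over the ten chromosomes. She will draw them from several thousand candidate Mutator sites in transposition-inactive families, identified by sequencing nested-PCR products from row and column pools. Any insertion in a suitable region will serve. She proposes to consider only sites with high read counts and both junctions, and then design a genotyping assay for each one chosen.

A filter should be judged by what its omissions cost. In Mutator libraries made this way, roughly a quarter of sites yield only one end, and counts vary several hundredfold between insertions. Strict filtering therefore matters when the aim is a full catalogue, an insertion rate or an allele of one particular gene. Such projects have reason to accept either end in one row and one column, and to test weak calls against strong ones in siblings.

This geneticist needs only 40 interchangeable sites out of thousands. Plenty will survive her filter, and a real insertion left behind costs her nothing. Validating the weak class would spend effort on candidates she does not need. Having both flanks also helps with primer design.

She should rank the strong, two-ended calls that map uniquely and belong to a single family, choose about four well-spaced sites per chromosome, and check each assay on the mapping parents. Any failure can be replaced by a nearby candidate. The strict filter suits the job, and she should use it as proposed.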